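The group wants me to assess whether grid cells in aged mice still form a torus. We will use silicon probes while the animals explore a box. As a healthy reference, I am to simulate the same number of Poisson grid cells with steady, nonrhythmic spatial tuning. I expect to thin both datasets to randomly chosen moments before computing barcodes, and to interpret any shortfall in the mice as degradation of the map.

A quick analysis could blame ageing for damage done by subsampling. In foraging rats, swapping the most active vectors for random moments largely washes out the torus, yet improves it in non-oscillating Poisson cells. Mice may well behave similarly.

I'll score H1 and H2 in mice and model using both the 15,000 most active vectors and a few random sets of 15,000. I'll include a reference with shared oscillations, which mirrors the rats' response. If the conclusion shifts more than draws differ, I'll try centring the analysis on both rules, and report both.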